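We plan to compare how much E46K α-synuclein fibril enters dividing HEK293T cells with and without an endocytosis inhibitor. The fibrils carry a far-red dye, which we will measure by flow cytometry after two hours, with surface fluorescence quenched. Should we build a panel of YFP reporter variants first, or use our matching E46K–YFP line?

Most people would worry about counting fibrils stuck outside the cells, but your quenching covers that.

Your plan does resemble those in which one event is judged by a later one. Such assays lose real positives whenever the later event fails. An E46K reporter can stay at background with seed-containing brain from E46K mice inoculated with E46K fibrils, possibly because its aggregates grow too slowly to keep up with cell division. That assay needs a reporter carrying A53T as well.

For this to affect you, however, your signal would have to depend on the reporter aggregating. It comes from dye already on the fibrils, which shines whether or not they seed anything. Use your E46K line, and compare far-red fluorescence per live cell between inhibitor and vehicle.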